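Is the molecule you measure still the one you meant to study? A protein produced in red cell precursor lysate can be phosphorylated by that lysate's enzymes. In a later degradation test, it reaches a protected form early and seems less degradable than it is.

Detection can interfere as much as preparation. Sugar-coated peptides may lose sugars on entering a mass spectrometer, probably as the hot spray dries, inflating the smaller forms. Each time, a form created by the workflow is attributed to the sample.

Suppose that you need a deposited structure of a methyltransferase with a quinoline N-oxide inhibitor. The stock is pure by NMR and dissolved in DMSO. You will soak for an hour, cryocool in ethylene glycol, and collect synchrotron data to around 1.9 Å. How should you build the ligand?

Here too, something capable of driving reactions stands between stock and result. X-rays take the place of lysate or spray, and the ligand is what may change. Its oxygen can migrate from nitrogen to carbon, probably through irradiation, so copying the stock's connectivity risks depositing the wrong isomer. Unlike phosphate gain or sugar loss, this preserves mass. Let the density identify it:

1. Calculate a difference map without ligand or site waters.
2. Orient the ring by its shape and substituents, then locate the oxygen.
3. After N-oxide refinement, inspect any negative peak on oxygen. Alone it suggests loss; with a positive peak 1.2–1.4 Å from an adjacent carbon, it suggests migration.
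4. If migration is plausible, refine the 2-quinolone identically with its own restraints. Compare local peaks and hydrogen-bond partners rather than R-free.
5. Deposit the supported species, recording both added and modelled compounds. If the map is ambiguous, keep the N-oxide and say so.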